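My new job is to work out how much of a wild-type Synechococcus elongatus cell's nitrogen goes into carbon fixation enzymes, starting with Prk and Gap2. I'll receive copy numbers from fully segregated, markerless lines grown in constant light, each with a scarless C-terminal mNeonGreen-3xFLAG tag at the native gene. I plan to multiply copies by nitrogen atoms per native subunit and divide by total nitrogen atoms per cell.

That would shortchange both enzymes, since lines like these carry roughly half the wild-type amount of the tagged one. Each entry should be (count ÷ r) × nitrogen per subunit, where r is the tagged level relative to wild type. For a firm budget, I'll obtain r by mass spectrometry on shared peptides from replicate cultures grown together. I don't know that every other enzyme is affected, but a deficit is likelier than a surplus. My draft will use doubled counts, with limits covering both no deficit and one much larger than half.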